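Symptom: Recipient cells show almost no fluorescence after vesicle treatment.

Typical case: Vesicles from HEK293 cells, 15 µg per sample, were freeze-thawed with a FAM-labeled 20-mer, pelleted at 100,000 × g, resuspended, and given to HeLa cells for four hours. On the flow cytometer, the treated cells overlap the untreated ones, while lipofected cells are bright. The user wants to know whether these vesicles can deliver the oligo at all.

A vesicle prep this small can lose nearly all its oligo signal in one ultracentrifugation, probably through poor recovery, so dark cells cannot rule out delivery. Reload, skip the spin, and put the entire mixture on the cells. Give control wells identical oligo and buffer without vesicles: 1 nmol in a final 250 µL makes both 4 µM. After four hours, wash the cells and subtract control fluorescence from vesicle-treated fluorescence. Evidence for the loss is limited, so compare vesicle fluorescence on capture beads before and after spinning if you want that step back.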